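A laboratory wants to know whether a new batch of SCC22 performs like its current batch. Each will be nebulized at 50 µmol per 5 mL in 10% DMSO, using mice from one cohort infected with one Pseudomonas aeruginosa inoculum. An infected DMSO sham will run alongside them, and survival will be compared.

Question 1. When can a common DMSO vehicle mislead?

It can mislead when ranking compounds or choosing doses, because soluble silver complexes such as SCC22 lose benefit at higher doses in 10% DMSO while retaining it in water.

Question 2. Does that bias this comparison?

It does not. Both arms receive the same compound at the same dose, so any interaction with DMSO applies to both.

Question 3. How should the laboratory proceed?

It should keep the shared vehicle, subtract sham survival from each batch's survival, and compare the batches as planned.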